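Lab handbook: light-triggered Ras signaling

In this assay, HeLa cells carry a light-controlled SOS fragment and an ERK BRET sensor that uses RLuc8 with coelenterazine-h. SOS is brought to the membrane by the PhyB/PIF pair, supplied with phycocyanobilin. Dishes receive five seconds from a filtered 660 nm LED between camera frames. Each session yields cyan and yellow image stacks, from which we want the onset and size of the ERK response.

Stimulus light can fake a BRET response when it falls near 440 nm, where it temporarily dims RLuc8/coelenterazine-h emission. This assay uses 660 nm, far from that region and from the substrate's absorption band. Keep the normal stimulus and analyze the ratio as usual.

1. Handle dishes in darkness, because room light can activate PhyB before the recording starts.
2. Add substrate and record until the ratio is steady, so that each cell has its own baseline.
3. Deliver the red pulse between exposures, which keeps LED light out of the images.
4. Subtract background from each channel and divide yellow by cyan. This compensates for the gradual fading that both channels share as substrate is used.
5. Normalize each trace to its baseline, so that cells can be compared. Retain the frames just after the pulse, since they define the onset.
6. Compare with the routine control lacking the SOS fragment, to confirm that the response depends on it. Report the onset time and peak ratio change.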